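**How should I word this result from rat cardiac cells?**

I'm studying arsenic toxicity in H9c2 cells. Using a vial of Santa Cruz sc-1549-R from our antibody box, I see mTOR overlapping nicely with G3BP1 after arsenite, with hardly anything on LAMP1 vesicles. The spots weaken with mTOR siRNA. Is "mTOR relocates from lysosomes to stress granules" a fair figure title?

**Best answer:** You haven't yet tested the "from lysosomes" part. Your antibody reveals granule mTOR, but can miss a lysosomal pool that Cell Signaling 7C10 still shows after arsenite. Your siRNA only validates what was stained.

Add 7C10 on parallel coverslips, since both antibodies are rabbit. For control and exposed cells, run 7C10 with LAMP1 alongside sc-1549-R with G3BP1. Score each as intensity in the marker mask over neighboring cytoplasm. Keep the scores separate, because they won't give you each compartment's fraction of the protein. Put 7C10 through your knockdown too.

I'd also stain a pair for Raptor. It can move off lysosomes and into granules while mTOR remains detectable on lysosomes, which matters if you intend to discuss mTORC1.

The evidence for these antibody preferences is only qualitative, from paraformaldehyde and Triton preparations, and doesn't entirely exclude cross-reactivity. Your parallel stains will show whether they hold in H9c2. Until then, write "mTOR staining is detected in stress granules."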